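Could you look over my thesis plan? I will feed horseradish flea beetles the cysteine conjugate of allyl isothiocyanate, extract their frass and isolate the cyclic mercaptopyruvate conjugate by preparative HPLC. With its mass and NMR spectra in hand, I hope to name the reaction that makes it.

A purified metabolite can lose nitrogen after excretion. In cabbage stem flea beetle samples, sulforaphane's 4-amino analogue partly becomes the corresponding hydroxy conjugate during purification, by an unknown amount. Isolation therefore cannot prove transamination, and your system needs checking.

Search crude frass extract by LC-MS for a peak 0.984 Da lighter, against a precursor-free diet control. If it appears, feed [¹³C₃,¹⁵N]cysteine conjugate. Gaining four daltons instead of three shows retained nitrogen. Whatever you find, keep both transamination and amino-group oxidation in your thesis until enzyme assays separate them.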